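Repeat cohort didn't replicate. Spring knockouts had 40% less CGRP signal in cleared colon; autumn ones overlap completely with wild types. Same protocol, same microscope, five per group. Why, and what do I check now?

The likeliest explanation is that spring overestimated the effect, which is easy with five per group and an intensity readout. I'd check these in order:

- Plot every animal by sex, age, litter, cage and staining batch, looking for anything confounded with genotype in spring.
- Compare wild types across cohorts. Dimmer autumn controls or higher background suggest antibody lot, clearing or laser changes.
- Regenotype both cohorts, since a misassigned animal or two matters.
- Reanalyze everything blind in matched colon regions, including fiber length density, which depends less on brightness. Inspect 3D surfaces first, since outer muscle may peel off unnoticed, taking myenteric signal with it. Keep only wall with both plexuses, trim bright incoming bundles, and see whether the result changes.

Then restain spare tissue from both cohorts together. If the spring difference vanishes, it was probably technical. If it persists only in spring, suspect chance or a cohort factor such as microbiota, and settle it with littermates, powered for a smaller effect. Report both cohorts either way.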